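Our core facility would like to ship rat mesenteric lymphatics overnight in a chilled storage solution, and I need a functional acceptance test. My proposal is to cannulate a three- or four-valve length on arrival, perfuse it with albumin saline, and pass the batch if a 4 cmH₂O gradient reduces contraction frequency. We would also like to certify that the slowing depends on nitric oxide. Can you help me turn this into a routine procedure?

Most people would mount a generous length, apply flow and blame storage if nothing happened. That would reject good tissue, because even fresh, healthy segments of this length seldom slow under your conditions. Their resistance probably keeps shear too low.

Base acceptance on two-valve pieces without supplements. Equilibrate them for 45–60 minutes at 37°C and 3 cmH₂O, then apply inlet/outlet pressures of 3/3, 4/2 and 5/1 for two minutes each. Most fresh pieces should slow, by roughly half on average. Check recovery, bathe them in 100 µM L-NAME for 20–30 minutes, and repeat to establish nitric oxide dependence.

If customers need long pieces tested, put 1 mM L-arginine in the luminal saline, which usually brings out inhibition. Certify that only as an enhanced response. Keep these pieces out of the L-NAME test, since arginine frequently overwhelms the blocker.

These expectations come from limited work and are not validated for stored tissue. Set your pass threshold using fresh vessels on the same rig, and test several pieces per batch, because an occasional healthy one will not respond.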